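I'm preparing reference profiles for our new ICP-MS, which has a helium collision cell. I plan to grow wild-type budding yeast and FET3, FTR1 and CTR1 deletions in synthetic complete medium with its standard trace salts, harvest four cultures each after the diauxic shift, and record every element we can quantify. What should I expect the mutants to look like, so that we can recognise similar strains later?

People usually worry first about argon oxide interfering with iron, but your collision cell is there to suppress that. I would think more about predicting a cell's composition from the job of a missing protein. When nutrients are plentiful, cells may buffer the ones they depend on, so the clearest change can turn up in an element they never use.

Your strains lack high-affinity iron uptake or the copper import that supports it. Even so, iron, copper, cobalt, manganese and zinc may all be indistinguishable from wild type. If you insisted on low iron, you might blame the new instrument, and later overlook similar mutants.

The change to look for is in molybdenum: roughly 20–100% more without FET3 or FTR1, and double or more without CTR1. No one knows why it rises. Hold the prediction loosely, because the Mo-only profile has been little tested, and in rich medium or biofilms a CTR1 deletion can have low copper.

Check that cellular Mo is comfortably measurable, add an iron-limited wild type, which should also show the rise, and keep harvest time and washes fixed. If these controls respond, flag future strains for high Mo, low Fe or low Cu. Read high Mo first as possible iron deficiency, including that from poor copper supply, even with normal iron. Before assigning a cause, test rescue by each metal and growth on glycerol, since losing mitochondrial DNA can itself nearly double Mo.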